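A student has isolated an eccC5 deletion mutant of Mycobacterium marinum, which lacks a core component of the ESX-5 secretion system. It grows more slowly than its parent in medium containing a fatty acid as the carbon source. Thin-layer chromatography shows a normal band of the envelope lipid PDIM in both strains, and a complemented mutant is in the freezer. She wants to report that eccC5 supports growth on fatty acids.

**1. Does normal PDIM establish that the background is sound?**

No. ESX-5 core genes are normally essential but become dispensable when the outer membrane leaks, so recovering a mutant selects for unrelated envelope defects. Chromatography detects only one such defect. How often others occur is unknown.

**2. What should she measure?**

She should compare ampicillin sensitivity in the exact parent, mutant and complemented mutant, at least in triplicate, ideally alongside a PDIM-deficient control. She dilutes OD600 1.0 cultures tenfold into 0.5% agar at 37°C, pours 10 ml per 7H10 plate, and adds a disc holding 200 µg ampicillin and 25 µg clavulanic acid. Once lawns are continuous, she compares inhibition areas, π × (diameter/2)², against replicate scatter.

**3. What if both engineered strains are hypersensitive?**

Complementation restores the gene but keeps the background, so a secondary defect is likely, provided restored PE_PGRS secretion shows that complementation worked. She may attribute the poor growth to eccC5 only if complementation reverses it, and only within that leaky background.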